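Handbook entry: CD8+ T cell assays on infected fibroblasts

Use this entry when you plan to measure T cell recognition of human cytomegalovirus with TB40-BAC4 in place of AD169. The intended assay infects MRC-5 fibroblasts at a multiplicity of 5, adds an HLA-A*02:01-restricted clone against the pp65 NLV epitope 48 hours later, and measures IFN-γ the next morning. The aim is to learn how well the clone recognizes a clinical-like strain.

The usual approach is to validate the assay on AD169 and then swap the virus. However, a clone that recognizes AD169 can release only background IFN-γ when first added 48 hours after TB40-BAC4 infection. Adding IFN-γ before or after infection does not rescue it. A likely but unproven reason is that AD169's abundant pp65 is presented before evasion takes hold, while a smaller supply is vulnerable to US11.

1. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from one fibroblast line. The first three establish background, clone function and recognition of infection. Expect the AD169 signal to decline over time.
2. Test the same infected cells with an HLA-C*07:02-restricted clone against the IE-1 CRV epitope. This response persists, showing that the targets can stimulate T cells, whereas HLA-A*02:01-restricted IE-1 recognition is strongly suppressed. MRC-5 carries both allotypes. HLA-C*07:01 cannot substitute.
3. When preparing those targets, give them 300 U/mL IFN-γ for 72 hours before infection, then wash. This raises the CRV response from detectable to unimpaired.
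4. On one pilot plate, add T cells either at infection or at 48 hours, keeping the virus dose equal. This step matters most, because results differ between labs. T cells with engineered pp65-specific receptors do respond to TB40 in continuous co-culture, although that design differs in dose and effectors as well as timing.
5. Read undiluted supernatants from both arms after 24 and 48 hours of co-culture, so that weak or slow responses are not missed.
6. If the controls work but pp65 gives nothing, first try longer continuous co-culture, higher-avidity effectors or another dose. Change one at a time so that you can tell what helped.

Adopt the pp65 readout only under conditions in which TB40-BAC4 itself gives a signal.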